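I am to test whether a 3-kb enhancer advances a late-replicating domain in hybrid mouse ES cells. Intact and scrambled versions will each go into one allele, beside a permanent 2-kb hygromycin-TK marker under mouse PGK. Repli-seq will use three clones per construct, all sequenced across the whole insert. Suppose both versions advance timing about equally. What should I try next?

Mixed-up or rearranged inserts would be the obvious worry, but sequencing covers that. What both lines share is a working gene, added for my convenience, inside the region I am measuring. A tool that stays active can move the readout itself, making test and control look alike.

Here that tool is the marker. It could pull both alleles earlier, probably through transcriptional elongation, and hide a modest enhancer effect. I might then discard a real timing element.

Mouse PGK on this short marker can advance a late domain where human PGK does not. That comparison rests on one locus, but human PGK also leaves nearly all other tested sites unchanged. So I would rebuild both constructs with sequence-verified human PGK, keeping the transcript short, terminated and pointed away from long genes. I would also add a cassette-only line at the same site, and require it to stay within replicate variation of the parent before comparing intact with scrambled again.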